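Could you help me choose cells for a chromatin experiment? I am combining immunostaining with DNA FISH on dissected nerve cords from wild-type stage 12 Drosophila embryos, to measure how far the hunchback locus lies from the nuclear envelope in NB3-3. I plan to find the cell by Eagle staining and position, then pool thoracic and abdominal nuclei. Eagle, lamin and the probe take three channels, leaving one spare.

Give the spare channel to Msh. Thoracic hemisegments contain five Eagle-positive neuroblasts, compared with four abdominally, including the NB6-4 glioblast. The additional one, tentatively named NB3-4, occupies the spot you would take for NB3-3, so your pool would mix two cell types.

In the thorax, find the adjacent Eagle-positive pair in row three. Skip the medial, Msh-positive nucleus and measure its lateral, Msh-negative neighbour. Abdominal NB3-3 should have no such medial partner. The evidence for this arrangement is limited, so verify your selection with Ems antibody on a few spare cords.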